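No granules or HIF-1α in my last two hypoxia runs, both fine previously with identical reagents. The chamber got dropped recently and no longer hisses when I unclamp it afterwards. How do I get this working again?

Your chamber has almost certainly been leaking since the drop. The missing hiss suggests it no longer holds gas, and losing both HIF-1α and granules fits with air getting in.

Take out the O-ring and check for nicks or flattening, then clean it, apply a little silicone vacuum grease and reseat it. Next, check whether the clamp is bent, and inspect the ports, tubing, base and lid for cracks. Rings, tubing and clamps are replaceable, but a cracked or warped body means a new chamber.

To find the leak, close the outlet, let in a little gas at very low pressure and brush soapy water around the seal and ports, watching for bubbles. Go gently, as damaged plastic can break under pressure. Once it seals, flush as usual, typically 20 L/min for four to five minutes. If you can borrow a small oxygen logger, leave it inside for a full run.

Then try a pilot with one dish in the chamber and another in air with 100 to 150 µM cobalt chloride for four to six hours. Lyse immediately on ice, since HIF-1α disappears within minutes of reoxygenation. If only cobalt gives a band, suspect a remaining leak or the gas supply, and borrow a chamber meanwhile. If neither does, check your lysis and blotting.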